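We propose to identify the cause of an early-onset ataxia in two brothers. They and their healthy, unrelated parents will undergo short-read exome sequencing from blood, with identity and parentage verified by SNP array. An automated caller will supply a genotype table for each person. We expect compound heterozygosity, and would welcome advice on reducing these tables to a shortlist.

Sample mix-ups are the usual worry with families, but your array covers that. My concern is that shortlisting invites a pass-or-fail rule, applied before anyone sees the evidence. Such rules fit clear examples and consistently remove real ones whose signal is faint. People who model chromosomes in three dimensions, for instance, discard rare contacts as noise and thereby lose the information that positions the chromosomes.

Here the rule would be one variant called in each parent, and the faint case a carrier reported as homozygous reference, most likely near a homopolymer. One such miss would remove the causal gene, leaving the family apparently unsolved. How often this happens isn't known.

Please specify that you will first list all genes, including those without disease associations, in which the brothers share two or more rare heterozygous coding or splice-region variants. Then use the parents to rank and phase. For any variant called in neither parent, view all four alignments regardless of genotype quality: parental reads resembling the boys' support inheritance. Budget for Sanger confirmation of the survivors and their segregation.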